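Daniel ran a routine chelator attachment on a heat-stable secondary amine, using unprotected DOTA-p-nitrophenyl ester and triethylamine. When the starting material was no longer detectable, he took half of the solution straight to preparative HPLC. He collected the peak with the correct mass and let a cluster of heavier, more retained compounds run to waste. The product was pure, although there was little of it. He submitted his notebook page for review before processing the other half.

Stir the remaining half at 70 °C for about 3 hours before purifying it, provided the heavier compounds lie 121, 242 or 363 mass units above the product. Those offsets indicate the desired conjugate with extra p-nitrophenyl groups attached to the chelator, and warming releases the product from them. By treating amine consumption as the finish, Daniel probably threw away recoverable material. He should heat the solution as it stands, without acid or evaporation, and inject only after LC-MS shows that the cluster has given way to a larger product peak.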